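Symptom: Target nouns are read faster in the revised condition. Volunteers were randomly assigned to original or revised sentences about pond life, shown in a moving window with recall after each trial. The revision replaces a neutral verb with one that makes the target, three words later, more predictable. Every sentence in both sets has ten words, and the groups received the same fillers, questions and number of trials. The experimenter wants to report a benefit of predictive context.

Faster reading of unchanged words is suspect when one condition has longer sentences, since extra material, even after the target, can speed reading throughout. Here both sets contain ten words per sentence, so total length cannot account for the difference.

Proceed with the standard analysis. Fit log(RT) ~ context + (1 | participant) + (1 | item) at the noun, adding a by-item context slope if supported. Report the estimate and its confidence interval. A reliable reduction can be read as a benefit of the predictive verb, and no new baseline group is needed.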